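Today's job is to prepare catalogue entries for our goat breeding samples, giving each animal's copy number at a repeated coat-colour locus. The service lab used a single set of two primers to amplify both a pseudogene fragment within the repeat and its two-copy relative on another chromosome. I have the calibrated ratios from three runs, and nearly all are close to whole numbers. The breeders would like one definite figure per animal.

I should enter these as provisional, assay-specific counts and request independent markers before promising definite figures. Pseudogenes collect unrecorded variants, and one beneath either primer can erase a copy from the signal. A goat with four copies would then give a convincing three in all three runs.

Its entry will read "3 detected, 4 not excluded", and I will not raise it by guesswork. I will order about three ratio assays with distinct primer sites and references, preferably in functional genes, covering the neatest samples too. Agreement will make an entry final.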